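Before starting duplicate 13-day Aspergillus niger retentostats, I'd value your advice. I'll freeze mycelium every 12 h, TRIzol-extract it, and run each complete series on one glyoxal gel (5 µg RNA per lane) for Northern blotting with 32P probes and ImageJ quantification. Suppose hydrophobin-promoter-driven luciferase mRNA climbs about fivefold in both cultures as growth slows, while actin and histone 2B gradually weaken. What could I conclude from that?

Your lanes are matched for total RNA, which is mostly ribosomal, so each band measures a transcript's share of that pool. Ribosome content usually falls as growth slows, and 5 µg will then represent more biomass. That could inflate the luciferase rise on a per-biomass basis. To explain it entirely, however, RNA content would have to fall about fivefold, and other steadily expressed messages would rise too. Actin and histone move the opposite way, so a shared denominator cannot explain the divergence. Recording RNA yield per dry weight would help size its contribution.

Could the blot itself weaken the housekeeping bands? Older mycelium might give more degraded RNA, or transfer might vary across the gel. But each series shares one gel and hybridisation, and the artefact would have to progress with culture age in both runs while luciferase strengthens in the same samples. That is unlikely, and general RNA loss would understate the rise. Intact, even rRNA bands on the membrane would confirm it. Meanwhile, less histone and actin message is just what reduced nuclear division and tip growth should produce.

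You could conclude that reporter mRNA becomes about fivefold more abundant relative to total RNA as growth slows, consistent with increased hydrophobin promoter activity, while growth-associated transcripts decline. Report it against total RNA or membrane rRNA, because dividing by actin or histone would exaggerate the induction. This is a culture average of steady-state mRNA, so it does not by itself establish transcription rate, luciferase protein output or expression in every hypha.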